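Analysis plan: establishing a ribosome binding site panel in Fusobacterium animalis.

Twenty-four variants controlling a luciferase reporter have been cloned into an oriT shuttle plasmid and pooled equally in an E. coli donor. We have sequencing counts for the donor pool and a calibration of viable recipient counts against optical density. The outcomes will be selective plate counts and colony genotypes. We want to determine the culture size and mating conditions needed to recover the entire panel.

Complete recovery with 95% probability requires about 24 × ln(20 × 24), or 150, independent transconjugants. Assuming 10^-8 to 10^-7 per untreated recipient, we will budget 15 billion cells plus a reserve. Recipients will receive 12% (vol/vol) ethanol for 15 minutes and be washed before donor addition. We anticipate roughly fourfold improvement, whereas heating at 42°C has no established benefit. Because support is limited, replicate split cultures will first compare ethanol, heat and no treatment. We will report survival, frequency and total yield, since killing recipients can inflate frequency.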